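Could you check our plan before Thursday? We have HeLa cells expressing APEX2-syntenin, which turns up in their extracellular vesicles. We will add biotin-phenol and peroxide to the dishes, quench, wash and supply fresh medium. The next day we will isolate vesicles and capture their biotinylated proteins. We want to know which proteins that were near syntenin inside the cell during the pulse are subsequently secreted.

Go ahead and label on the dish. That approach can fail when the targets are vesicles already dispersed in the medium, which need to be concentrated and pelleted before labelling. Your targets are still inside cells during the pulse, and they carry their covalent biotin tags with them when they leave.

Use 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute. Quench, wash thoroughly and collect as planned. Check that the cells stay healthy overnight, and process a dish without peroxide alongside to establish background.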